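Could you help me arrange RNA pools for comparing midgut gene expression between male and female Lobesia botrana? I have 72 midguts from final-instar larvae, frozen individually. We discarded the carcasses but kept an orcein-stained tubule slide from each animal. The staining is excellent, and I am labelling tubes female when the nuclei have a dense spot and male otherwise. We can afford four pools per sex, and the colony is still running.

The spot, a mass of W chromosome copies, changes in visibility as females of this species develop. It is obvious in third instars, minute or missing in the large nuclei of final instars, and fragmented in adults. Your male pools could therefore include female tissue, blurring the differences you want to measure. Settle the labels before paying for sequencing.

1. Reread many nuclei on every slide. Keep the female label wherever a body appears consistently, however small it is.
2. Change every male label to undetermined. Searching the smaller nuclei may recover some females, but that fallback is untested, and the remaining negatives still cannot go into male pools.
3. Collect fresh final instars and identify testes or ovaries as you remove each midgut. This is the step that matters most. Third instars would be easier to score by staining, but using them would change your biological question.
4. Build four independent pools per sex from this new collection. Take both sexes together, because comparing old female samples with new male samples would confound sex with batch. Keep the frozen, confirmed females for follow-up assays.
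5. To learn what the old slides can tell you, also take tubules from the new animals. Fix them briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein, and score them blind. The fraction of known females that score positive is your sensitivity, s.

With F females and U undetermined, the original collection's female fraction lies between F/72 and (F+U)/72. If no known male scores positive, F/(72 × s) estimates it, although this cannot tell you which tubes hold the missed females.

The stage pattern rests on qualitative observations from a single colony or population, so there is no standard miss rate to borrow. Step 5 gives you your own.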